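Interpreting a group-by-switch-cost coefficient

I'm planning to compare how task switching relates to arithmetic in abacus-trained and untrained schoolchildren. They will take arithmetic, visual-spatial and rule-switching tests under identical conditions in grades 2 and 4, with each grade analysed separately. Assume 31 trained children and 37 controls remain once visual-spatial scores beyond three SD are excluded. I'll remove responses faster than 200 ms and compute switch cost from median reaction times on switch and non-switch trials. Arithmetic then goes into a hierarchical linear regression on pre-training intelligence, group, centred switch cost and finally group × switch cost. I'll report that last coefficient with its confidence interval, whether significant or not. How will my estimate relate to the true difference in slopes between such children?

Your estimate should be centred roughly on the true difference in slopes for switch cost as you measure it, with a fairly wide confidence interval. With controls coded 0 and trained children 1, it is the trained slope minus the control slope at that grade, adjusted for pre-training intelligence.

One unusual child can tilt a line in a group of 31, but a large tilt takes both an extreme switch cost and an arithmetic score well off the trend. Medians and the 200 ms cutoff keep stray responses from producing extreme costs, and identical testing gives no reason to expect odd cases to favour either direction. They are part of the sampling error, and would show in the usual scatterplot. Reporting the coefficient regardless of significance also avoids the exaggeration that comes from selecting significant results.

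With similar spreads in both groups, the standard error will be roughly √(1/31 + 1/37), or 0.24 residual standard deviations of arithmetic per standard deviation of switch cost. Expect a 95% interval of about ±0.5 in those units.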